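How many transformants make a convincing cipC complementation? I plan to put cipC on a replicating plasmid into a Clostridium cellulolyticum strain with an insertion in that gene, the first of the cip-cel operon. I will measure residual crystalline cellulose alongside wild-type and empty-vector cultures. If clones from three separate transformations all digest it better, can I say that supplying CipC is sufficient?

Better digestion comes from all the proteins a complemented cell makes, and those can include more than you supplied. A polar insertion shuts off later genes, yet a cipC-only plasmid can bring back the downstream cellulase Cel48F. That is established for one insertion and one plasmid in your organism. Recombination with the chromosome might explain it, but this is untested.

More transformants won't protect you, because experience shows that every clone from separate transformations can do it. Your empty-vector strain lacks both proteins, so it cannot separate their contributions.

What matters most is a Cel48F immunoblot of the complemented cultures you actually assay. Run equal loads beside wild type, mutant and empty vector, including supernatant because the enzyme is secreted. If digestion recovers while sensitive blots show Cel48F and other relevant downstream enzymes only in the wild type, credit CipC.

If Cel48F returns, the rescue is confounded. One option, already used though never compared with others, is an equally polar allele retaining the relevant CipC function. Normal digestion there would support CipC's role. Get such independent evidence before making your claim.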